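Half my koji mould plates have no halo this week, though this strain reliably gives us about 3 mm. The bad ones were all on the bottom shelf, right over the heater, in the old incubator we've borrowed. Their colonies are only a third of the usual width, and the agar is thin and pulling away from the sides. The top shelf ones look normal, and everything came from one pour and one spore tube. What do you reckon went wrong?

The bottom plates almost certainly got too hot and dried out over the heater. Thin, shrinking agar means water loss, and heat and drying together would stunt the colonies and cut enzyme production and diffusion. The normal top shelf plates clear your medium and spores.

For the next run, I'd do this:

1. Put a thermometer in a small bottle of water on each shelf overnight, or use a logger to catch heater spikes. You want about 30 °C, and koji struggles as it gets above roughly 40 °C, whatever the display says.
2. Leave a weighed, uninoculated plate on each shelf and reweigh the next day. Greater loss at the bottom despite a normal temperature points to drying as the main problem.
3. Repeat on fresh plates, about 25 ml per 90 mm dish, using only the upper shelf. You can start these straight away.
4. Keep them in a loosely closed box with damp paper towel, leaving a gap because the mould needs air. A tray of water on the bottom shelf also helps, and stops anyone putting plates there.

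If the temperature swings by more than a degree or two even at the top, find another incubator. Record the bottom plates as an incubation fault and exclude them. The top ones are usable if their halos are the usual 3 mm or so.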